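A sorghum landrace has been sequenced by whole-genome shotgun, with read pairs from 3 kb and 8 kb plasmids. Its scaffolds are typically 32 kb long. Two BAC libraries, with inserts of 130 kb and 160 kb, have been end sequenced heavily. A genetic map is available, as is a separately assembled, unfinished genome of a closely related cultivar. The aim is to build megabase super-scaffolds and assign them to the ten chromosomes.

The natural first move is to link scaffolds with the BAC pairs. Consider what those pairs record.

A clone of length L has its ends about k = L/S scaffolds apart, where S is scaffold length. Here k is four or five. Scaffold 1 may therefore join 6 and 11, while 2 joins 7 and 12. Each chain represents the other's sequence as empty space. If c separate chains cover a region of length R, their summed span approaches c × R.

Extra clones mostly repeat jumps of the same size. Inferring local order from their lengths is unreliable because insert scatter is comparable to S, and fingerprint maps are too coarse. The remedy is to raise S until k nears one before using the BACs.

Independent assemblies mostly break at different positions, so even an unfinished relative holds the missing adjacencies. The procedure follows, with two pieces of evidence required for every join.

1. Exhaust the plasmid links, using 3 kb before 8 kb.
2. Verify the cultivar's collinearity against the map. If it fails, sequence 40 kb fosmid ends to replace steps 3 and 4.
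3. Align the assemblies with an identity threshold based on single-copy divergence. Chain hits into unique anchors by dynamic programming, tolerating small gaps for polymorphic repeats.
4. Connect landrace scaffolds anchored consecutively on one cultivar scaffold. Transfer order, orientation and approximate spacing, leaving all bases unchanged.
5. Add the 130 kb pairs, then the 160 kb pairs, and anchor to the map.

The approach has little testing across species, so check it. Surviving parallel chains predict a span well above genome size, which you should estimate from original scaffolds plus unassembled reads, since transferred gaps describe the cultivar. Also plot genetic against physical marker positions, count full-length cDNAs aligning intact to mapped sequence, and confirm that unplaced pieces contain few genes.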